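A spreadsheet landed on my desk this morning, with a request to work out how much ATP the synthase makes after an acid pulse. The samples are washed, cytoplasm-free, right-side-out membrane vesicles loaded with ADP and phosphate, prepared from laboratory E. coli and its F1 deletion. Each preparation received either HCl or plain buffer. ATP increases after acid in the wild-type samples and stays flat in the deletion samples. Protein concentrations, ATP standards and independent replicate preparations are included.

Can I use the deletion as my blank? I would hesitate with starved whole cells. There, an F1 mutant can also lose substrate-level ATP production, so a flat trace might reflect a general metabolic failure. I would then want an FO deletion alongside it and a glucose pulse for every strain before subtracting anything.

These samples, however, are washed vesicles without cytoplasm. Neither preparation has working glycolysis to lose, and both were supplied with ADP and phosphate. A glucose pulse would test nothing here. The ordinary subtraction is appropriate, and I will go ahead with it.

1. I will convert the readings to ATP using the standards, checking that the samples fall within the calibrated range.
2. I will divide by membrane protein so that preparations of different concentration can be compared. I will work in absolute amounts, because fold changes from a tiny baseline say little.
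3. For every time course, I will subtract the value at time zero.
4. I will remove the effect of handling by calculating R(t) = [ATP(t) − ATP(0)]acid − [ATP(t) − ATP(0)]buffer for each preparation.
5. I will take R(wild type) − R(deletion) at matching times. With the deletion flat, this should be close to the entire wild-type response.
6. I will calculate the mean and uncertainty across independent preparations, and plot both original traces beside the difference.

I will report the result as acid-driven, synthase-dependent ATP formation per milligram of membrane protein, stating the size of the pH step and the sampling time. The conclusion applies to vesicles under an imposed gradient, and I will make no claim from it about how growing cultures obtain their ATP. Everything needed for the requested calculation is already in the spreadsheet.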